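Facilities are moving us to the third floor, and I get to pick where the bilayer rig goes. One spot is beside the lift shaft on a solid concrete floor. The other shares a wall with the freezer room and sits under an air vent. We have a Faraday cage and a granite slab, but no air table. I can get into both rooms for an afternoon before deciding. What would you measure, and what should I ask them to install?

I'd lean towards the concrete floor by the lift. Lift disturbances are intermittent, whereas compressors and draughts run day and night.

The best test is to take the rig and record a bilayer for half an hour in each spot, at your usual gain and bandwidth. Send the lift past and have it stop at your floor, and catch the freezers and ventilation cycling. Compare RMS noise, spectra and spikes with a recording from your present room. Repeat with the model cell: noise that persists is electrical, while noise seen only with a membrane is usually vibration or sound. If you can't move the rig, borrow a geophone or accelerometer, as a phone only reveals severe shaking.

Ask for a dedicated, properly earthed circuit shared with no motors or freezers, with the sockets grouped together. Also request a sturdy table clear of the walls, separately switched lights, stable temperature and any vent redirected. Put the granite on Sorbothane pads matched to the load, or on lightly inflated inner tubes.

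If the lift produces electrical spikes or shakes the membrane despite that isolation, take the other room, with the vent diverted and the rig well away from the shared wall. If both shake, use the recordings to get a benchtop isolator into the moving budget.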